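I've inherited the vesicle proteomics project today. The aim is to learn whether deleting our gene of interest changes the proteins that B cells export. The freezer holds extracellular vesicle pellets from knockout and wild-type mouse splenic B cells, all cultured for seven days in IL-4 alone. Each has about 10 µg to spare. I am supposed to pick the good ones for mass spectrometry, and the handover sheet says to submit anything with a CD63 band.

What would that rule actually select? These cells never saw LPS. Under IL-4 alone, neither CD63 nor CD81 shows dependably on a vesicle blot, although CD9 does. Strong CD81 goes with LPS, and strong CD63 with LPS plus IL-4. I could end up binning most of the freezer box and comparing genotypes on a few atypical survivors.

So my spare protein goes to CD9. That choice has only modest, qualitative backing, and the deletion might itself shift the markers. I'll first make a pilot prep of each genotype and look at all three.

Assuming CD9 holds up, I'll load 10 µg unreduced, check with Ponceau and cut at 50 kDa, probing CD9 below and calnexin above. I need cell lysate to prove the calnexin antibody works, and spun cell-free medium to show what the serum contributes.

I'll submit pellets with CD9 clearly over that background and no visible calnexin. Any blank gets checked against a known CD9 positive before I reject it. The handover sheet needs rewriting too.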